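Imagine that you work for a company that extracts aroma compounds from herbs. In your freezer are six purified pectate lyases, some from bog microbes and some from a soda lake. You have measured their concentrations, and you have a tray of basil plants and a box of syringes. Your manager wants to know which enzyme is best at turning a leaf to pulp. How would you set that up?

Most of you would put all six in one neutral buffer, to be fair. But a lyase far from its preferred pH can leave a leaf looking untouched, so you would partly be measuring who likes your buffer.

Instead, give each enzyme polygalacturonate and calcium, from about pH 4 to 10, and see where absorbance at 235 nanometers rises fastest. Dialyze it into that buffer, never phosphate. Now infiltrate equal doses, each next to its own buffer without enzyme, because acid or alkali can hurt basil too. The extra softening is what you rank.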